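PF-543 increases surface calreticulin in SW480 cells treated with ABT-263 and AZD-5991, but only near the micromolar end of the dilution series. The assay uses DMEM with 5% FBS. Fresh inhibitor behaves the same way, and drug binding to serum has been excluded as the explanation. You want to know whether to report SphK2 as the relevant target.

**Possible cause:** FBS contains sphingosine-1-phosphate (S1P). This external supply can reach receptors and enter cells even when SphK1 is completely inhibited. Excluding drug binding leaves that route open, so do not assign an isoform yet.

**Remedy:** Switch the treatment medium to 5% delipidated FBS, rinsing after 24 hours of attachment in complete medium. Keep a parallel ordinary-serum plate. Retune the stimulus to be submaximal in both, trying 0.25 µM ABT-263 with 0.125 µM AZD-5991 in delipidated serum. Apply the PF-543 series with and without stimulus for 20–24 hours. For each medium, enhancement equals the combined-treatment signal divided by the stimulus-only signal.

**Interpretation:** If 100 nM now works, even modestly, SphK1 inhibition is probably sufficient in that medium. If you still need micromolar drug with SphK1 demonstrably blocked, consider SphK2 or off-target action. Regard 5 µM as nonselective.

**Confirmation:** S1P has not been proven to be the masking factor. Restore it on albumin at your ordinary medium's measured concentration and look for loss of the nanomolar response. Run genetic checks in delipidated serum too.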